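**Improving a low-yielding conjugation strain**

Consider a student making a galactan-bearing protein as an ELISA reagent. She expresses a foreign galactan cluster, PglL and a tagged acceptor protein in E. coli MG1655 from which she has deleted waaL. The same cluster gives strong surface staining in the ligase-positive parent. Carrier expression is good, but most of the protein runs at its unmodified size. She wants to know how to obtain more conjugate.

Induction tuning is tempting, but it leaves a possible host limitation untouched. K-12 lacks O-antigen because wbbL is disrupted. The rest of that cluster survives waaL deletion and can hinder foreign glycosylation, by an unknown mechanism.

Begin by measuring conversion, because some systems perform well with these genes present. On an unsaturated anti-tag blot, subtract background and divide the whole ladder signal by the sum of ladder and unmodified band. Authenticate the ladder with glycan-specific serum and a culture without PglL.

If conversion is low, remove the five genes from wbbH through wbbL by Lambda Red recombination and excise the marker. Preserve wecA and necessary precursor genes. Give both hosts identical plasmids, add 1 mM IPTG at an OD600 of 0.6-0.8, and harvest after 10-12 hours at 30 °C. Compare purified sugar per litre as well as conversion, since reduced carrier expression can inflate the fraction.

A responsive system can go from mostly unmodified to mostly glycosylated. The evidence is narrow, however, and a pathway that borrows a deleted enzyme may suffer. If conversion remains poor, examine glycan supply and expression balance.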